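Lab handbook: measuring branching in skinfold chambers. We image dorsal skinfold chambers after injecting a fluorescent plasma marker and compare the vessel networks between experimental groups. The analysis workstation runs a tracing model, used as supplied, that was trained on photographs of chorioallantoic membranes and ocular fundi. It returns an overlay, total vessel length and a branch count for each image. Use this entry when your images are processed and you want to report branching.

Inspect the thickest vessels first. The model can mistake one for an entire network, giving up to about ten times the manual branch count even when length agrees and the overlay looks right.

1. **Decide what counts as a vessel.** State whether capillaries are included, because mismatched definitions create disagreement of their own.
2. **Select pilot regions.** Cover every group and vessel width, taking the widest vessels plus a fine-vessel area. The contrast shows whether errors follow width.
3. **Annotate with the overlay off.** Have one person mark all junctions and trace lengths. People differ in what they include, and seeing the output can sway them.
4. **Zoom in along every wide vessel.** Spend most of your effort here. Accept one centerline with junctions at real branches, and reject loops, parallel lines and cross-links within the lumen. Each false link adds junctions with hardly any length, which is why length checks miss it.
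5. **Confirm one marker per fork.** Repeated markers inflate the count further.
6. **Find traced artifacts, then missed branches.** Tally these separately from duplicates and false junctions within vessels, since opposing errors can cancel in a total.
7. **Compare identical regions.** Calculate automated/manual and plot manual minus automated against their mean, for branches and length separately. A downward trend on this Bland-Altman plot shows a growing excess that subtracting a constant cannot repair.
8. **Choose what to report.** A ratio that holds across groups may support relative comparisons. If false junctions are common or group-dependent, trace manually (about twelve minutes per image), retrain, or use length once validated. Otherwise, vessel widening may be reported as branching.
9. **Recheck after changes.** Marker merging and junction filters are untested, so try them on fresh images. Repeat the procedure for each new image type, because the errors differ between tissues.

Never use tenfold as a correction factor. It has little evidence behind it and may partly reflect capillaries omitted from manual counts.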